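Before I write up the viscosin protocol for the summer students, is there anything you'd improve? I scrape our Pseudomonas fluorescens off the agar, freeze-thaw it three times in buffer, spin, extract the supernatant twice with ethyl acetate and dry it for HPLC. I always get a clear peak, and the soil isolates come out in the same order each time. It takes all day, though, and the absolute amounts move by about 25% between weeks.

I'd drop the freeze-thaws and extract the scraped cells directly. Viscosin is secreted and poorly water soluble, so your spin probably discards a variable share.

1. Standardize the inoculum, agar volume, temperature and growth time, and weigh the scraped biomass.
2. Vortex with about 1 ml of methanol per 50 to 100 mg, then sonicate for 10 minutes.
3. Spin and inject the supernatant, concentrating only if needed.
4. Report per unit biomass, with a reference strain in every batch.

That should take about an hour. Before writing it up, compare both methods on three isolates to confirm that the ranking holds. Extract the leftover agar once too. If it holds much viscosin, have the students extract fixed-size plugs, cells and agar together, and report per area.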